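Dear colleague,

A hasty reader would take the mouse brain for a perfect control when a Cryptococcus gene is put under a copper-sensitive switch, which runs low in lung and high in brain. But the fungus can suffer in the brain too, probably from overexpression. Subtracting that deficit shrinks the lung effect.

Similarly, fly researchers compare a neuron-silencing protein with its inactive version. That version can itself weaken larval attraction to pheromones, possibly through toxicity, so the total deficit is understated. Both controls have already travelled some way in the treatment's direction.

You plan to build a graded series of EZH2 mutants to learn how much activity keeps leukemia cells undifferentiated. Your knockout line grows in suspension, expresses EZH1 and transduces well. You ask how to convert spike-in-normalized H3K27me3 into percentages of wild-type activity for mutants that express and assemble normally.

Any percentage needs a zero, and an altered reference can swallow part of your effect. Empty vector would be your mouse brain or inactive silencer, with leftover methylation mimicking rescue. You would underestimate how much activity the cells need.

In the one line examined, knockout raises EZH1 protein, and either active or inactive EZH2 brings it down. That probably explains why unrescued cells keep extra H3K27me3. So set 0% with catalytically dead Y731F, checking that it assembles too. Sort for matched, near-endogenous expression, blot EZH1 throughout, and score each mutant as 100 × (mutant − dead)/(wild type − dead).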